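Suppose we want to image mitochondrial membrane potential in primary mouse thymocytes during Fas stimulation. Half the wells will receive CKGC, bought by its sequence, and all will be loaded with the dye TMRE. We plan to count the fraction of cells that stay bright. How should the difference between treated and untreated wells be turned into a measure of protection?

A cell stays bright only if it escapes both Fas-driven depolarization and any injury from the peptide. As a simple model, write B = V × S × F, where V is the bright fraction in vehicle, S is relative survival with peptide alone, and F is the fraction escaping Fas.

Dividing treated by untreated challenged wells gives S × F(treated)/F(untreated). The obvious comparison therefore measures protection only when S is near one.

We cannot assume that here. Buying by sequence normally yields free ends, and there are reports of severe cell damage from such CKGC. The material known to block Fas killing, in a human T-cell line, is N-acetylated, C-amidated and pretreated with dithiothreitol (DTT). Thymocytes need their own test.

It follows that S must be measured, particularly for uncapped stock. Apply 10–600 μM without Fas under the imaging conditions, against pH- and DTT-matched vehicle, and read ATP and dead-cell staining.

We will order both caps, verify the certificate, pretreat with aqueous DTT for 30 minutes at 37°C, and image doses where S is about 0.9 or higher.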